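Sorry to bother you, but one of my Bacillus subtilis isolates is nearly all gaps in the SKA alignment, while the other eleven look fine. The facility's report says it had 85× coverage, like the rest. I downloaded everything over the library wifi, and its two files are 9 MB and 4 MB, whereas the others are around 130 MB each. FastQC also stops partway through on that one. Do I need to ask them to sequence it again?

You almost certainly don't need it resequenced, as this looks like an interrupted download. At 85×, its files should be about the same size as the others, and FastQC stopping partway is typical of a file that has been cut short. SKA saw too few reads to recover most of the genome, so it filled the alignment with gaps.

Delete your two copies and download them again, ideally over a wired connection, and do it soon because facility links often expire. If the connection keeps dropping, wget -c followed by the link will resume where it stopped.

Both files should come out near 130 MB. Run gzip -t on each, which prints nothing if the file is intact. If the facility supplied checksums, compare them using md5sum (md5 on a Mac). Check the other eleven isolates too, since a slightly shortened file is easy to miss. Then rerun FastQC, ska build and ska align. You do need to rebuild, because the old .skf file still holds the incomplete data.

If fresh downloads are still 9 MB and 4 MB, the facility's own upload probably failed. Send them the filenames and sizes and ask them to upload that pair again with checksums, which is a quick, routine request.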